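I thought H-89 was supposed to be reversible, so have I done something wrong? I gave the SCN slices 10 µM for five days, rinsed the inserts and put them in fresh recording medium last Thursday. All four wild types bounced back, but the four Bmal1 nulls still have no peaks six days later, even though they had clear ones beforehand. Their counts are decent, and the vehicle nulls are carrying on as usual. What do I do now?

Probably not. H-89 is reversible, but after days in it, Bmal1 nulls often stay flat until a second medium change, even when they were rinsed the first time. Null peaks depend on network signalling, whereas wild types have cellular clocks to restart them. It's unclear whether leftover drug holds the network down or it needs another stimulus from fresh medium. Damage is less likely, though decent counts don't exclude it.

Today, move all four inserts to new dishes with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin, and seal them. Treat the vehicle nulls and wild types identically. Record for at least a week and inspect the raw traces, since null peaks are irregular and period fitting can miss them. Look for repeated peaks spaced roughly as in each slice's baseline, as a lone peak after the change isn't recovery.

If they still stay flat, give two a pulse of 10 µM forskolin for 30 to 60 minutes and the other two vehicle, then wash. Repeated peaks after forskolin suggest a stalled network, while a single rise only shows responsiveness. Without a response, use propidium iodide to compare cell death with the vehicle nulls.

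Next time, schedule both washouts, and move some nulls into fresh drug each time to check whether handling alone restarts them. You could also try two or three days at 5 and 10 µM, and confirm with Rp-8-Br-cAMPS, since H-89 inhibits other kinases too. Report how many recover after each washout, even if healthy nulls repeatedly fail to, keeping any forskolin rescue separate from washout recovery.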